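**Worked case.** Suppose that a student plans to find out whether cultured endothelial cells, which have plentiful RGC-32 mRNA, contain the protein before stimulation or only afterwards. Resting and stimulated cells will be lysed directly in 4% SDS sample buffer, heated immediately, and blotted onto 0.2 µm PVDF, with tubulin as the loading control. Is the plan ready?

**Analysis.** Proteolysis during handling is the familiar hazard, but immediate heating in SDS leaves little opportunity for it.

The weaker point is that the design must distinguish none from a little, using an extraction whose yield is unknown. Losing part of a large quantity merely weakens a signal, whereas losing part of a small one can erase it. A difference of degree then looks like a switch. If resting cells hold a little RGC-32, the student could wrongly conclude that they store the message untranslated until stimulated, and uniform tubulin would give no warning.

Strong detergent does not guarantee recovery. In B cell lines, supplementing 4% SDS with 300 mM NaCl turns an apparent contrast of no RGC-32 versus some into low versus high. The mechanism is unproven, and endothelial cells need their own test.

**Amendment.** Prepare equal pellets from both conditions and from a known expresser. Lyse them with and without 300 mM NaCl, using about 50 µL per million cells and identical sonication and heating. Compare equal cell equivalents on one membrane. If salt reproducibly exposes or intensifies the band, verify its identity by knockdown and adopt that buffer for resting and stimulated cells alike.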